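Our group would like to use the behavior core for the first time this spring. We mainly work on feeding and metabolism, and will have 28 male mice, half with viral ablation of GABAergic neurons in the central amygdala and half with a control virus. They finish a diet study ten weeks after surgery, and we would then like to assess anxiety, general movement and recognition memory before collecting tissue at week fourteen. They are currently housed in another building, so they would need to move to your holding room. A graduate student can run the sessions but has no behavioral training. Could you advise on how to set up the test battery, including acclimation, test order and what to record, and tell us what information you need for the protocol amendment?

Plan for seizure monitoring first. This ablation can cause sometimes fatal epilepsy within one to two months, probably by disinhibiting the basolateral amygdala. New surroundings may provoke seizures, and immobility during or after them can mimic anxiety or poor movement and memory. The risk for your lesion is uncertain, so alert your vet now. Video misses subtle seizures, so implant EEG electrodes in both groups by week 10 and record with video over several home-cage days, arena transfers and tests. Analyze with and without seizures and their recovery periods, though remaining differences could still reflect epilepsy.

I would run the elevated plus maze, open field and novel object recognition in that order, since the maze is most sensitive to prior testing. Four weeks is enough, provided the amendment and transfer are approved beforehand. Ask veterinary staff now about quarantine, which could use up that window.

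- In weeks 10 and 11, move the mice, keep cagemates together and let them recover and acclimate. Handle them for two minutes daily during the last five days.
- Early in week 12, run a five-minute plus maze at about 30 lux, with padding below. Record open arm time and entries, closed arm entries and distance.
- Two days later, run a ten-minute open field, recording distance, speed, center time and rearing.
- In week 13, give two arena habituations, ten minutes with identical objects, and a five-minute test 24 hours later. Use equally attractive objects and counterbalance identity and side. Record exploration of each and the discrimination index, with a preset minimum such as 20 seconds during training.
- Leave at least three days before tissue collection so acute stress doesn't affect metabolic measures.

Test at a consistent time after 30 to 60 minutes of room acclimation, with groups interleaved and the student blinded. Clean and dry equipment between mice, and save all videos. Track weight and food intake, since moving can disturb both and obesity can reduce movement enough to resemble anxiety. The student should arrange training with us, including seizure recognition, and practice on spare mice first, including one full supervised session.

For the amendment, please send:

- Your protocol number, principal investigator, personnel and training records.
- The strain, ages, housing, light cycle and colony health reports.
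- The viral constructs, biosafety approval, surgery dates, EEG plans and any complications, including convulsions or unexplained deaths.
- The diets, any fasting, and whether these continue during testing.
- The scientific and sample size justifications, humane endpoints covering seizures, euthanasia method and collection location.

Please also tell us whether ablation was crossed with diet, since seven mice per group would detect only large behavioral effects.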